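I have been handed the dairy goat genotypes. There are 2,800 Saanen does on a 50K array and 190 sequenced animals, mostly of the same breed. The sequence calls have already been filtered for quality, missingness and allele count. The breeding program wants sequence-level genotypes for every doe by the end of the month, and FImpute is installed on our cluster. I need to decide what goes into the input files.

Passing those filters does not make a variant imputable. Where sequence variants pile up and array markers are scarce, perhaps over a duplication or assembly error, the array cannot tell haplotypes apart. A few such megabases can make FImpute abort the whole chromosome.

So I will first count both kinds of site in non-overlapping 1-Mb windows and divide each count by its chromosome's median. I will flag marker-poor windows, ranking those with surplus variants highest. There is no validated cutoff, and trouble spots known in sheep give me no goat coordinates.

A flag does not guarantee failure, so those windows can stay in initially. If a chromosome dies, I will cut its most extreme block from the reference, targets and map, renumber the markers, and retry before requesting more memory.

Finished chromosomes need checking too. I will withhold each fifth of the sequenced Saanens in turn, mask them to 50K, and plot the correlation between true and imputed genotypes by window. My handover will mark windows below about 0.7 as unreliable and removed blocks as untested.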